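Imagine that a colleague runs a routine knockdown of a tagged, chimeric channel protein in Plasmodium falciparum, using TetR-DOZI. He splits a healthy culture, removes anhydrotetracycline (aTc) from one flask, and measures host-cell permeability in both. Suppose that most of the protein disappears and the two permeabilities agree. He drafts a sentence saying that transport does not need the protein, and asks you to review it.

The sentence goes beyond his data. Such a line can have impaired transport even on aTc, so his flasks could agree because both are defective. Healthy growth does not settle this. He should measure absolute permeability in both arms beside the stage-matched, unmodified parent, with and without aTc, in at least three independent trials. Each arm should be compared with the parent first. If both are equally low, he should report an impaired line with no detectable further effect of depletion, claiming neither that the protein is unnecessary nor that it causes the gap.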